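What else is working in your tube?

An enzyme in yeast membranes readily attaches the fatty acid ricinoleate to coenzyme A. The yeast's own enzymes promptly split the product, so counting only the intact product makes a preferred substrate seem disfavoured.

When a DNA-copying reaction is cooled to digest leftover primers, the polymerase Dpo4 remains active and can extend them into digestion-resistant duplexes. In both cases, overlooked enzymes alter molecules that are left with them.

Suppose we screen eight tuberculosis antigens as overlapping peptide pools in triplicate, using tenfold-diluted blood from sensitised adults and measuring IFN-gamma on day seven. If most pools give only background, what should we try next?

Match the parts:

| Case | Enzyme | What changes |
|---|---|---|
| Yeast | Thioesterases | Product is split |
| DNA | Polymerase | Primers are extended |
| Blood | Probably proteases | Peptides are cut |

Stimulation may end too early, making good antigens look unrecognised. Unlike the split yeast product, the missing response can't be found in another fraction.

Peptides can fail in week-long whole blood, so retest with recombinant proteins at 5 µg/mL, with endotoxin below about 0.1 EU/mL. If you have only pools, use an overnight assay or, on thinner evidence, isolated mononuclear cells. Experience differs among laboratories, so check a known antigen in both forms, overnight and at seven days. Discard no candidate solely on a negative week-long peptide result.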